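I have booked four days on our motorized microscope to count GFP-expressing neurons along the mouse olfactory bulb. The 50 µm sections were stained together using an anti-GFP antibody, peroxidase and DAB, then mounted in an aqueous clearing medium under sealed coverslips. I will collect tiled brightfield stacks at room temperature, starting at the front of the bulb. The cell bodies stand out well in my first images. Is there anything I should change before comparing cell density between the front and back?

You can go ahead with the slides as they are. A four-day run becomes a concern when the signal is GFP's own fluorescence, which bleaches and fades in aqueous media and can make late tiles seem sparsely labeled. That is when 1% EDTP (Quadrol) in the medium and bath is useful. Your signal is light absorbed by a DAB deposit, which is stable over this period whether or not the GFP still fluoresces.

1. Set Köhler illumination, fix the lamp and camera settings, and record a blank field daily for shading correction.
2. Choose sections at regular intervals from a random start, and outline the same layers in each.
3. Measure the mounted section thickness and check that staining extends through your counting depth.
4. Count cells with an optical disector, applying the same criteria throughout.
5. Divide counts by sampled volume, and compare front with back within each mouse.

Treat the mouse as the unit of replication. Your planned scanning order is fine.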